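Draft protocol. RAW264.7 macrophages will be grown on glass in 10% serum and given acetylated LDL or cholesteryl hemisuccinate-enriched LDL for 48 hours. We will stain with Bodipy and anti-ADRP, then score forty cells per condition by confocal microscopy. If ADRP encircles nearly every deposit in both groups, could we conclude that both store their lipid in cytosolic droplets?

Comments. The conclusion rests on one identifier, applied under conditions where it may not be exclusive. Anything else that shares it gets counted as the target. Bacterial typing has this weakness: a mouse's resident staphylococci can match an introduced strain, making failed colonisation look successful.

Here the identifier is ADRP, and the hemiester may impair lysosomal processing, so trapped lipid could be reported as droplet storage.

So no, you couldn't. After this loading, convincing ADRP rings can surround lipid that other evidence places in endolysosomes. The reason is unknown and laboratories differ, so test the ringed structures themselves.

1. Add LAMP-2, a lysosomal membrane marker, in a third channel.
2. Draw intensity profiles in single slices, choosing a ring threshold that leaves the acetylated LDL droplets negative.
3. Treat LAMP-2 peaks flanking a Bodipy core as an endolysosome, regardless of ADRP.
4. Count only ADRP-positive structures without a LAMP-2 ring as droplets, and report double-positive and unresolved ones separately.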